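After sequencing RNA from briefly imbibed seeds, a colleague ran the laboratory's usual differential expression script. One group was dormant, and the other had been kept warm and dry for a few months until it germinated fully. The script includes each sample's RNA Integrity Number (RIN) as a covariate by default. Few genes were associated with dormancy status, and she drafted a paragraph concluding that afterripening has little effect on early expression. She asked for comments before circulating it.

She should plot RIN by group before drawing that conclusion. This kind of storage can shift RIN from around 8 or 9 to around 6 or 7 in perfectly germinable seeds, and brief imbibition does not close the gap. How widely that size applies is uncertain, but the plot will settle it for her material. If the groups barely overlap, RIN and dormancy carry almost the same information, and the covariate may have absorbed the effect she wanted.

In that case she should refit without RIN, keeping consistent samples near 6, since filtering at 7 could delete a whole group. The new gene list still needs checking. She should compare how many genes each group expresses, which transcripts are most abundant and how samples cluster. The most useful addition is seed from both lots incubated for days at a temperature too low for germination. If the cold afterripened samples have equally low RIN but stay near the dormant ones, degradation is a poor explanation for any broad divergence. Single transcripts may still be biased.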